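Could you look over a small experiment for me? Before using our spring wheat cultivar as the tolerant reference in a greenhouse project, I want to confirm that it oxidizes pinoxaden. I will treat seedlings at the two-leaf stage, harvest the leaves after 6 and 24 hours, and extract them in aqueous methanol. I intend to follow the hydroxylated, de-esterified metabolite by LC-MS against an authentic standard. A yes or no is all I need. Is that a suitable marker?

Yes, follow the alcohol. That marker becomes misleading when grass CYP81s are expressed in yeast and fed pinoxaden for a day, since the medium then contains the carboxylic acid and no detectable alcohol. You are extracting wheat leaves, where the alcohol is the primary oxidation product, so finding it answers your question directly.

1. Treat replicate pots with pinoxaden, and give control pots the same spray mixture without herbicide.
2. At each harvest, rinse off surface residue, freeze the leaves promptly and extract them as planned.
3. Extract the [M+H]+ ion at 333.181, which is 15.995 Da above de-esterified pinoxaden. Follow that precursor at 317.186 as well, to see that the herbicide reached the tissue.
4. Match the product's retention time and fragments to your standard, and spike a control extract to check that the leaf matrix does not hide it.

If the matching peak appears in treated leaves and is absent from controls, record that the cultivar oxidizes pinoxaden and proceed with the greenhouse project.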